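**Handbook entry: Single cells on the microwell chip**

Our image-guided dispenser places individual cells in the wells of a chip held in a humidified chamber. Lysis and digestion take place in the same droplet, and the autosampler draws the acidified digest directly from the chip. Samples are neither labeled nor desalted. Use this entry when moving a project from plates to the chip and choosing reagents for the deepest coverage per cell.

Most people first try only buffer, detergent and protease, to keep the droplet clean. That leaves cysteines disulfide-bonded or oxidized, and their peptides go unidentified.

1. **Include fresh DTT in the mix, starting at 1 mM.** This matters most, because it keeps cysteines reduced without another dispense.
2. Start with 100 mM TEAB at pH 8.5, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. Paired proteases miss fewer cleavages, and low detergent limits LC buildup.
3. Digest in 1 µL for two hours at 50 °C, maintaining humidity so that droplets do not dry.
4. Acidify promptly to about pH 2 and keep cold. Acid suppresses reoxidation, so alkylate only if peptides will return to neutral or basic pH.
5. Disable fixed carbamidomethylation, which would hide the recovered peptides.
6. Compare 0, 0.5, 1 and 2 mM DTT on one chip without match-between-runs, since not every laboratory benefits. Adopt the lowest dose at which cysteine precursors plateau without harming total identifications or cleavage.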